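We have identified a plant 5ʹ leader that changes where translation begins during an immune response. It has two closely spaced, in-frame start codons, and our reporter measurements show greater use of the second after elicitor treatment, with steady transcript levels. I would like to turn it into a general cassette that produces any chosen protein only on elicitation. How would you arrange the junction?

Begin your protein at the second start and turn the first into an efficient out-of-frame decoy. Changing the frame is insufficient, because ribosomes that miss the decoy still reach your protein. What matters most is pairing a stronger context with a longer gap, as each can leak without the other.

Retain the complete leader. Put an adenine-rich Kozak context, with a purine at −3, immediately ahead of the first start. Insert about 15 nucleotides between the starts, such as five histidine codons, plus one base so that the gap is not divisible by three. Make sure you have created no additional start, and that the decoy frame has no stop before the payload.

You may worry that this will lock the switch off, but induction can withstand both a stronger first start and removal of the gene's downstream coding sequence.

Experience extends to just one leader. Test the combination against the individual changes with mock and elicitor treatments, using luciferase or immunoblots to reveal faint background. If necessary, tune the context and alter the spacer in three-base steps.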